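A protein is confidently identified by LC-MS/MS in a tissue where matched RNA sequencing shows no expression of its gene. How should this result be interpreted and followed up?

Most often the protein is real but was made elsewhere or earlier, since proteins travel and can long outlast their transcripts. Check the peptide assignment first, though, because that takes minutes and a confident spectrum can still be credited to the wrong gene.

These are the main explanations, in rough order of likelihood:

- The protein arrived from elsewhere, through blood, secretion or axonal transport. Look for a signal peptide, consult an expression atlas, and see whether it tracks albumin or haemoglobin across samples. Perfusion or washing should reduce a blood contribution.

- The peptides belong to a relative, a contaminant or another sample. Search them against the full proteome and a contaminant database, treating leucine and isoleucine as equivalent, and require two unique peptides with good spectra. Inspect blanks and the preceding injection for carryover. An absent protein with close relatives can still yield several unique peptides, so for separately run samples, compare their coverage and abundance with a known positive. Patchy coverage with trace signal suggests background, though very low abundance can look the same. In tandem mass tag (TMT) batches, interference from positive channels can give an absent protein nearly complete coverage, so instead compare intensities with known negatives in the same batch and confirm independently.

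- The RNA analysis missed the transcript. Poly(A) selection loses replication-dependent histone mRNAs, and counting pipelines often discard reads shared between paralogues. Check gene identifiers and raw read coverage, then try random-primed RT-qPCR with a positive control tissue.

- The protein outlived its RNA, as is common for collagens, crystallins and products of brief expression. Sample earlier stages, or measure turnover by isotope labelling.

- A rare cell type makes it, or the two tissue pieces differed. Check single-cell data, or extract RNA and protein from one homogenate.

If the existing data show a known plasma or long-lived protein with sound unique peptides, that is usually explanation enough. If the finding matters to your conclusions, confirm it in fresh samples by targeted MS with two or three heavy-labelled peptides. Then pair validated immunostaining with in situ hybridisation. Protein in vessels or matrix without RNA suggests import or persistence, while a few cells containing both indicate local synthesis diluted in bulk sequencing.

Until then, report it as protein detected with transcript below the detection limit, without claiming local expression.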